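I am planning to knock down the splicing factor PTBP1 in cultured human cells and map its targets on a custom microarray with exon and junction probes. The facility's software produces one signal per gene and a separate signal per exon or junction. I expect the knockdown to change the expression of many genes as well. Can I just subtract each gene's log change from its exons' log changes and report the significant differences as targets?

First test whether those differences follow gene expression. The subtraction assumes that gene and exon signals respond equally when only expression changes, and processing can break that assumption.

On Affymetrix Human Exon 1.0 ST arrays, it does break when genes are summarized with IterPLIER, exons with PLIER, and 16 is added before logging. About 90% of significant exons in up-regulated genes are then called skipped, and about 95% in down-regulated genes are called included. In a knockdown, such a pattern could easily pass for a factor that coordinates splicing with expression. Whether your platform behaves this way is an open question, which your own data can answer.

1. Find out how the facility computes each signal, including any constant added before logs.
2. Calculate each exon's splicing index as its log2 change minus its gene's log2 change, knockdown versus control. Orient junction results consistently, since more signal from a skipping junction means less inclusion.
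3. Correlate the index with gene log2 change across exons. Go by the size of the coefficient, because even a trivial correlation can be significant with so many exons.
4. Count significant skipped and included calls separately in genes that rise and genes that fall.
5. If the correlation is near -0.4 or more negative, and the counts are lopsided in opposite directions, set the calls aside. Do not count on stricter p-values or expression filters, as neither cures the exon array problem.
6. In that event, re-summarize both levels with RMA, using its log2 output without an offset, and repeat steps 2 to 4. This removes the skew on human exon arrays and is worth trying on yours.

If the correlation lies within about 0.1 of zero and the counts are roughly balanced, keep that pipeline and test your candidate targets by RT-PCR.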